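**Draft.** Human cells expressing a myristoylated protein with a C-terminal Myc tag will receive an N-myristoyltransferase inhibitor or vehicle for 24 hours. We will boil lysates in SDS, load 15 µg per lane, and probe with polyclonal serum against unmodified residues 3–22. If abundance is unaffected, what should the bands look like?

**Comments.** Your groups differ in the target's state, and a probe that prefers one state turns conversion into apparent gain. Germ-cell bridges in fetal mouse ovaries seem to increase with age simply because existing bridges accumulate the marker being stained. Here, inhibition supplies unmodified protein, so the treated band could strengthen and suggest accumulation.

Be prepared for a weak or absent vehicle band. An N-terminal peptide serum can barely recognise myristoylated protein, even denatured and with Gly2 outside the immunogen. As that comes from one antiserum, test yours.

1. Prepare wild-type and Gly2-to-alanine standards, checking modification with tritiated myristate.
2. Compare serum and anti-Myc signals across dilutions of both.
3. If the serum underreads wild type, use Myc for abundance.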